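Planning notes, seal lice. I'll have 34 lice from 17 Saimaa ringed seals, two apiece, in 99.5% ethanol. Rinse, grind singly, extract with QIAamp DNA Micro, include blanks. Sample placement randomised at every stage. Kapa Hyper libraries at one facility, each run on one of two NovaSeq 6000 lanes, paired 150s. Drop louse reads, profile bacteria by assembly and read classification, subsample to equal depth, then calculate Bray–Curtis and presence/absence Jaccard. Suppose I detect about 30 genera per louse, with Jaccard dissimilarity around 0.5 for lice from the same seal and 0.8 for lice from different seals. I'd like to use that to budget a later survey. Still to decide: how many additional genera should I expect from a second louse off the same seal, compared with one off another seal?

I'll start by turning the distances into counts. For two lice with 30 genera each, Jaccard similarity is the shared number divided by 60 minus that number. A dissimilarity of 0.5 therefore means 20 shared genera, and 0.8 means 10.

Now I follow a bacterium to see whether that overlap survives handling. It lives in or on a louse until the louse drops into nearly absolute ethanol. Surface cells stop growing almost immediately, and internal ones follow as the ethanol penetrates, leaving little time for the community to change. Some surface cells could drift between lice if they share a vial, but rinsing removes loose material and grinding releases the internal community. Transfer would have to supply about ten extra shared genera above the detection threshold to explain the gap, which seems unlikely.

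Once the cell is broken, its DNA meets reagent DNA, which can matter in such a small sample. But with randomised placement, contaminants have no reason to follow seal identity, and the blanks let me remove them before counting.

Finally, the fragment lands on one of two lanes. Could that make lice look alike? Lane would have to track seal and change detection of roughly a third of each genus list. Randomisation breaks that link, and lane differences with the same library preparation and equalised depth should be far smaller anyway.

So I'd budget for about 10 additional genera from a second louse off the same seal, giving 40 in total, and about 20 from a louse off another seal, giving 50. A new seal buys roughly twice the gain at this step, although a second louse is better value if it costs less than half as much to obtain and process. These are detected genera at this depth, and later additions will yield fewer, so I'd size the full survey from accumulation curves across the 17 seals.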